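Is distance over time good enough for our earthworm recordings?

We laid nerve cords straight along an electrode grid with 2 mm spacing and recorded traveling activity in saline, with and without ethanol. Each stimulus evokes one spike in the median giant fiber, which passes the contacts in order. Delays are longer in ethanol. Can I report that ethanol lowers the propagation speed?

Best answer: Regress arrival time on distance along the cord, invert the slope, and compare treatments across worms. If the difference holds, report slower conduction.

Wide spacing becomes a problem when waves wander across a sheet of tissue. Averaging their differently oriented timing gradients makes them look flatter and faster, which can reorder conditions and calls for downsampling tests on finer recordings. Your spike follows a single straight fiber in both solutions, so there are no hidden directions to average. The usual calculation gives its mean speed over that stretch.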